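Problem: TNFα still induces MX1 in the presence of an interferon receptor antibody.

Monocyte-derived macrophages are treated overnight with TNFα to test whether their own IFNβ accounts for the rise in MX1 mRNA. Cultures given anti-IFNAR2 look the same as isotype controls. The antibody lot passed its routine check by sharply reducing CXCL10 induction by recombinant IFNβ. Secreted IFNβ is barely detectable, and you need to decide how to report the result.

Test whether the antibody stops recombinant IFNβ from inducing MX1 itself. An antibody can remove most of the CXCL10 response yet leave enough signaling to saturate a more sensitive gene, and barely detectable interferon may suffice.

To set up this control, measure both genes across overnight IFNβ dilutions, going down until MX1 is uninduced. Convert the antibody-treated CXCL10 value into an equivalent IFNβ dose using the CXCL10 curve. That residual dose needs to lie near the foot of the MX1 curve.

Next, pick a challenge that maximizes MX1 and covers likely endogenous exposure. Raise the antibody, within nontoxic limits, until MX1 approaches baseline. Repeat vehicle, TNFα and IFNβ with and without that concentration.

If IFNβ is blocked and the TNFα response is unchanged, the result supports receptor independence in these cultures. If MX1 blockade fails or goes untested, write that sufficient inhibition was not demonstrated and interferon may contribute.

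Cross-check with IFNB1 knockdown, measuring protein in cells and supernatant. Incomplete knockdown can leave MX1 saturated too.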